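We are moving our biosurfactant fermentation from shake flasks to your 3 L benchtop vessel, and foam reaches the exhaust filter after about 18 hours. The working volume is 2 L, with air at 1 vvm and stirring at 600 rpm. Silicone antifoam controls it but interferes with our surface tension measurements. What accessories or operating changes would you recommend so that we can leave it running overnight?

I'd fit a sterile foam trap before the exhaust filter, using wide tubing into a vented 2 to 5 L bottle. Put two hydrophobic filters in parallel on its outlet, and add pressure relief, since wet filters block.

Reduce the volume to 1.5 L and air to 0.3 to 0.5 vvm. Hold dissolved oxygen around 30% with stirring, adding oxygen enrichment if needed. A headspace foam breaker also helps, if one fits your model.

Foam carries product and cells, so assay the trap contents too, and pump collapsed foam back if losses are large. Organic antifoams also affect surface tension, so keep probe-triggered dosing for emergencies.

Before leaving it overnight, time the inoculation so that you can watch peak foaming, and set a high-pressure air cutoff if available.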